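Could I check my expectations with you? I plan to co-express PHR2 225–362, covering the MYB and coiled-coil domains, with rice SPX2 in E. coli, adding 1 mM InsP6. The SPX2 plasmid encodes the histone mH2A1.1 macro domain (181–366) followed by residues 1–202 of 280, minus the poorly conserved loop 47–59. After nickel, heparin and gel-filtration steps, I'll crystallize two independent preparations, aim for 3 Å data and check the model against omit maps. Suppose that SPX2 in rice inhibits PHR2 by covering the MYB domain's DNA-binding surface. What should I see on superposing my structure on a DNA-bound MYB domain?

From the moment SPX2 is translated, it carries a macro domain and lacks both a loop and its C-terminal tail. Could it fold or grip PHR2 differently as a result? To change the answer, these alterations would have to remove the native contact or create a stronger one. The macro domain folds independently, residues 1–202 retain the SPX helical core, and a poorly conserved loop is an unlikely home for a conserved recognition surface. Changes in lattice packing or peripheral contacts are plausible, but relocation of the whole MYB interface is much less so. Both preparations would share any such artefact, so the useful evidence is whether the tag or deletion junction contributes to that interface.

The complex then experiences hours of washing and dilution. On heparin, it meets a polyanion that could compete for the MYB domain or displace InsP6, and released PHR2 would tend to separate from SPX2. However, 1 mM InsP6 is far above the roughly micromolar affinities typical of SPX domains, so keeping it in the buffers should maintain the bound state. Substantial dissociation would show up as lost subunits at gel filtration. During the days in the crystallization drop, high protein concentration further favours association, so the complex should still be in its inhibitory state when frozen.

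Under the stated supposition, superposing the MYB domains should place the DNA partly inside SPX2. The three-helix MYB fold should match closely, with a rough expectation of 1 Å Cα deviation, while SPX2 overlaps the duplex and buries or obstructs residues that normally contact it, most likely around the recognition helix. The alignment should use the MYB domain alone, since the coiled coil can move on its linker. The clashes should come from SPX2 itself, as opposed to the macro domain or a lattice neighbour. Data at 3 Å, supported by omit density, are sufficient to show this overlap and indicate that SPX2 and DNA binding are mutually exclusive.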